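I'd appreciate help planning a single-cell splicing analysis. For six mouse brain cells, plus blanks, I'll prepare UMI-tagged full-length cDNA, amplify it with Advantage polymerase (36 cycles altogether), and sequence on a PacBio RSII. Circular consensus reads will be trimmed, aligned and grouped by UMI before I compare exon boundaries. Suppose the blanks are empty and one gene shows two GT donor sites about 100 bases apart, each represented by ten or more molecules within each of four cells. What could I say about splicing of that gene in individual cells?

Let's ask what could turn one splice form into two inside a cell's library. We can start with the 36 cycles, because polymerase and sequencing errors in a UMI can make one molecule look like several, and PCR chimeras can attach a UMI to the wrong isoform. That could inflate our counts, so we should merge near-identical UMIs and take the majority structure within each group. But miscounting does not create a new junction, and a stray molecule would have to become ten or more apparently independent ones in four separate cells. That is unlikely.

Next we can consider a false junction. Consensus errors and alignment ambiguity can move a boundary by a few bases, but our sites are about 100 bases apart. Reverse transcriptase can jump between short repeats and delete a longer stretch, even reproducibly. Such jumps have no particular reason to land on splice signals, however, and both our boundaries have GT donors. A glance at the sequence for direct repeats and a shared AG acceptor is enough to address this.

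Finally, could each cell have just one form, with the other coming from ambient RNA or a second captured cell? Empty blanks argue against contamination at ten molecules of one gene. An occasional doublet is possible, but we would need four of our six samples to be doublets, each pairing cells with opposite donor choices.

We can therefore say that this gene undergoes alternative 5′ splice site selection within individual cells, with both forms present together in each of those four cells. Donor choice there is not an exclusive, one-form-per-cell decision. We can report approximate proportions, although counts this small will not resolve modest differences between cells. The result does not tell us whether both forms come from one allele or how common coexpression is across brain cell types.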